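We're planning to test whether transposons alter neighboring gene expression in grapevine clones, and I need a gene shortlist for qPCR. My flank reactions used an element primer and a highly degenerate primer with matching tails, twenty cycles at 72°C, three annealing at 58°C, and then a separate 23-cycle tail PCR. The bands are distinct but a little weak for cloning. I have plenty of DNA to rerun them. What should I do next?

Increase the tail PCR to 27–29 cycles and leave the three 58°C cycles alone. Adding cool cycles is tempting, but could put unrelated genes on your shortlist. Background apparently takes two unlikely degenerate priming events, against one for a linearly copied flank, so that brief window is what protects you.

Your present bands should already be authentic junctions, despite grapevine's repeats. Support outside maize is lacking, so make sure reamplified one-primer controls have no bands. Then clone, and shortlist genes from reads that cross the element's boundary.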